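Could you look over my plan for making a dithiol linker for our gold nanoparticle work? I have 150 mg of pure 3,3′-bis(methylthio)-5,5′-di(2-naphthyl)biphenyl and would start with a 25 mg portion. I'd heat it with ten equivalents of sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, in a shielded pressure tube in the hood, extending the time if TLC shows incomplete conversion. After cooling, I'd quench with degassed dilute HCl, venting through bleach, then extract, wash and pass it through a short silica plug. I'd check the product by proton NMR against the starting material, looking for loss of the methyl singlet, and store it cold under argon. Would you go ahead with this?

The thiolate should remove both methyl groups by SN2 attack, giving the aryl thiolates and volatile tert-butyl methyl sulfide. It is also a base and could attack an activated ring, but your biphenyl and naphthyl groups offer nothing suitably acidic or electrophilic. The second demethylation may be slower because the intermediate is already anionic, although with the sulfurs meta on separate rings I would expect a small effect. Five equivalents per methyl, about 56 mg in total, and your option to heat longer should cover it.

DMF at 160 °C with base can release dimethylamine and carbon monoxide. That makes pressure a consideration, but you have a shielded tube and will be cooling it before opening. The amine has nothing to attack in your substrate and will leave in the acidic water, while the washes remove DMF.

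The HCl will liberate tert-butylthiol along with your product. Putting a tert-butyl group onto the aryl sulfur would need far harsher acid, so the practical issue is the stench, which the hood and bleach handle. Bleach would readily oxidise your dithiol too, but it only meets the vented gas.

The most plausible loss is oxidation to disulfide oligomers. This is fastest while the product is a thiolate, and you keep that stage under argon and end it with degassed acid. Silica can encourage oxidation as well, though a short plug gives it little time. Loss of the methyl singlet alone would not distinguish thiol from disulfide, but the same spectrum should show a two-proton SH signal, around 3.6 ppm in CDCl₃, and oligomers would tend to add or broaden aromatic signals.

Yes, I would go ahead with the 25 mg portion as written. I am fairly confident it will work, and you keep 125 mg in reserve.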